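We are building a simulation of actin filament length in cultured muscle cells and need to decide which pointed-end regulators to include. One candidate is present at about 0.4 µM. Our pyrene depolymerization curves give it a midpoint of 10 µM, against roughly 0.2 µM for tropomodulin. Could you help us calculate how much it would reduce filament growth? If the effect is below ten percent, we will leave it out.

The usual calculation treats 10 µM as a dissociation constant and predicts about 4% occupancy, but that uses a measurement of subunit loss to predict subunit addition. Some cappers block addition at concentrations a hundredfold or more lower. If yours did, the same calculation would give 80% or more, and you would be omitting a major regulator.

Get the growth parameter experimentally. Preincubate 0.8 µM F-actin and 8 nM capping protein with the candidate, spanning low nanomolar to micromolar doses. Start elongation with 2 µM monomeric actin (8% pyrene-labeled) under polymerizing conditions, and run tropomodulin alongside.

Express initial slopes as fractions of the uninhibited slope and fit r = 1 − A·c/(K + c), where A is the greatest fractional inhibition and K is the midpoint. Evaluate A·c/(K + c) at your estimated free concentration c, then apply your cutoff. Keep 10 µM for the shrinkage term only.

Do not simply divide the existing midpoint by a hundred. The discrepancy rests on purified proteins from a single family, and yours may prove weak in both directions.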